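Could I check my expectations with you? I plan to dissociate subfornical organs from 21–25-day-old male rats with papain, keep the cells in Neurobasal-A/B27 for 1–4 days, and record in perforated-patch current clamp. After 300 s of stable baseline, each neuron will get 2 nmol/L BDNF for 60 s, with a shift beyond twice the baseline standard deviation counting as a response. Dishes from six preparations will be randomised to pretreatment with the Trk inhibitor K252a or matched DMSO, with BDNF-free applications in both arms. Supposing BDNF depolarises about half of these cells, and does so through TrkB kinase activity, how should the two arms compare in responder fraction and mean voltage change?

The straightforward expectation is that about half the DMSO-treated neurons will depolarise, while K252a, by blocking TrkB kinase activity, will bring the responder fraction down to that seen with BDNF-free applications. That floor may be above zero, since spontaneous drift can cross a threshold of two standard deviations.

I do wonder whether papain and a few days without synaptic input could change TrkB expression or excitability, producing a response these neurons wouldn't show in intact tissue. But to upset your comparison, those changes would have to differ between arms or make the response independent of Trk. Randomising dishes from the same preparations takes care of the first, and your supposition rules out the second. It would only bear on a later claim about the intact organ.

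So the expectation holds. With DMSO, you should see roughly 50% responders and a positive mean shift, which across all cells will be about half the shift in responders alone. With K252a, expect few responders and a mean change near zero, matching its BDNF-free control.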